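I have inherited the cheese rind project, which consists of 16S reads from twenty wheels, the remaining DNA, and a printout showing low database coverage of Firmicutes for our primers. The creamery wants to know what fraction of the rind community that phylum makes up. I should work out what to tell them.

Ordinarily I would call the read percentage a minimum, but coverage cannot tell me which way the error runs. Mismatched Firmicutes still gain share if they amplify better than the rind's average. I'll run Firmicutes and total-bacteria qPCR on the same extracts, then divide read share by the qPCR fraction. Beyond replicate noise, values above one suggest excess and values below one suggest loss. I'll also compare weighted primer scores with plain mismatch counts, which thin evidence suggests track reads better. Any important disagreement gets a shotgun check, because qPCR is imperfect too.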